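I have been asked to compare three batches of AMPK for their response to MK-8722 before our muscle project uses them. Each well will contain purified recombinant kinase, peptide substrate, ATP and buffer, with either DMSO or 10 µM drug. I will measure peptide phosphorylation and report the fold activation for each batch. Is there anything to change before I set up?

These wells contain purified enzyme and no mitochondria. I would avoid 10 µM MK-8722 when studying direct activation in C2C12 cells, where an hour without serum at that dose impairs respiration and muddles the interpretation. There I would titrate, trying about 1 µM first. Here I supply the ATP myself, and nothing is respiring, so that problem cannot contribute to peptide phosphorylation. A generous dose suits the comparison. I will keep 10 µM, match the DMSO, and divide each batch's treated rate by its vehicle rate.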